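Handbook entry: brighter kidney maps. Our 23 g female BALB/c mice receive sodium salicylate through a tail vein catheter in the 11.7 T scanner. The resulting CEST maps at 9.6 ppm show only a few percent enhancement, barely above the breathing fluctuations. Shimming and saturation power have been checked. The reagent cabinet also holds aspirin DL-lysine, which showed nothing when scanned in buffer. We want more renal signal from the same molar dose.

Renal enhancement reflects how much salicylate reaches the tissue, whichever compound was injected. Buffer lacks the blood and liver esterases that expose aspirin's phenolic proton within minutes, so it cannot rank these agents.

1. Try aspirin DL-lysine, freshly dissolved in sterile water at 98 mg/mL (300 mM). Expect a steeper rise and around three times the contrast, since activation costs little time and delivery seems better.
2. Record a B0 map, unsaturated M0 and ±9.6 ppm baselines (6 µT, 3 seconds, repetition time 10 seconds), because tissue has background contrast.
3. Inject 100 µL intravenously. Confirm tolerability first, since this is nearly 240 mg/kg of aspirin.
4. Alternate offsets for 60–70 minutes. Either agent peaks at 30–40 minutes, and stopping early hides their difference.
5. Compute 1 − Mz(+9.6 ppm)/M0 from the saturated signal Mz and subtract its baseline mean. Apply a moving average of about 20 images to suppress motion.
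6. Run equimolar sodium salicylate in littermates, because the size of the gain rests on little evidence.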